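Profile searches are supposed to assign functions to bacterial genes. My reading today says that strict score thresholds turn away true but divergent family members, so pathways look least complete in the organisms we know least about.

I also read about dividing fishing tracks into trips. Requiring a recorded position inside port misses calls made while the transmitter is quiet, and two trips become one. Each method treats a usual sign of the thing as a requirement.

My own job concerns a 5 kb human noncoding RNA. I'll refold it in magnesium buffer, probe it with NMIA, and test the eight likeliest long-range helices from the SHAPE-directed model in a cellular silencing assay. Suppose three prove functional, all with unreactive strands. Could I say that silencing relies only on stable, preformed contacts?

I'd be describing the survivors by the trait that selected them, which can exaggerate a pattern. Unreactivity is my score threshold, or my in-port record. A pairing that needs cellular partners would probably go unrecorded, like the quiet port call. My three would be real, but "only" would be unsupported, though I can't tell whether this RNA has any hidden contacts.

SHAPE restraints report the majority conformation after refolding, and even suboptimal structures may omit functional helices. I have no ready-made independent record to consult, so I must generate other candidates. I'll run a full-length fold without SHAPE, label helices as shared or unique to either run, and test some from all three groups. I'll rank within groups, keep reactive or locally paired strands eligible, and require compensatory rescue before counting any.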